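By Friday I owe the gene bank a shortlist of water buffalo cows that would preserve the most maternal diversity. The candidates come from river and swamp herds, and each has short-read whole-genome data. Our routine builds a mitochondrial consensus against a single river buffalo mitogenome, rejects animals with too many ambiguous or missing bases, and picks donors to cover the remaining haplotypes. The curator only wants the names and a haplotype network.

A quick shortlist could leave out valuable swamp maternal lines. Against a river reference, their reads are liable to yield extra mixed and missing positions, so good samples would fail quality control before donor selection began. Plenty of depth, strict mapping quality and a 15% cutoff do not stop this.

I must therefore rebuild the consensuses before rejecting any cow. I'll sort the animals by a coding-region tree, since herd labels may not track maternal ancestry, and take a complete, trustworthy reference near each lineage's root. Mapping all cows separately to both, with unchanged parameters, will show whether each lineage deteriorates on the other's reference. I need that check because I am extrapolating from thin evidence.

Each cow's consensus will come from her own lineage's alignment. For mixed and missing counts, my rejection limit will be Q3 + 1.5 × (Q3 − Q1), where Q1 and Q3 are the lower and upper quartiles. If the lineages' distributions differ, each gets its own limits. Then I can draw the network and choose donors.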